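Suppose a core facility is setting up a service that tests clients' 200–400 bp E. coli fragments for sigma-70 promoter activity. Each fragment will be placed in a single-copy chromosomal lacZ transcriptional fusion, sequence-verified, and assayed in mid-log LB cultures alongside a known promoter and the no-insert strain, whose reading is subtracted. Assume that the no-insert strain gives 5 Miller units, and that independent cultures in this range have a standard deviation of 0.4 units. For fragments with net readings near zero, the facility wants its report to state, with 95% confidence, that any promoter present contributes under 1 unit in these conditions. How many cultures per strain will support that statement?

I'll start with the sampling error. With n cultures per strain, the net reading has a standard error of 0.4 times the square root of 2/n. Four cultures give 0.28 units, so the one-sided 95% upper limit lies about 0.47 above the observed difference. A fragment whose true net reading is zero would then come in under 1 unit about 97% of the time.

That bounds the difference between two strains, though, and the report makes a claim about a promoter. To equate them, I have to assume that the 5 units of background stay the same when a fragment is inserted, to well within 20%.

If the background were all optical blank or spontaneous ONPG hydrolysis, that would be safe. But nothing stated establishes this, and background in a lacZ fusion can readily come from transcription entering from upstream. Inserting 200–400 bp can reduce that contribution by introducing a terminator, allowing Rho-dependent termination in untranslated RNA, or changing the message's stability or translation. A fragment that lowers the background from 5 to 3 while supplying 2 units from its own promoter would read as zero net, despite having twice the stated limit.

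Do the controls exclude this? Sequencing confirms the construct, and single copy removes variation in dosage, but neither measures background with the insert present. The known promoter only shows that the reporter responds. A neutral spacer would not settle it either, since the effect depends on each fragment's sequence. More cultures would just estimate the same ambiguous difference more precisely.

No number of cultures supports the statement as worded, because there is a real risk of a weak promoter being masked by lost background. I would use four per strain and change the report to say, when the upper limit allows, that the fragment raises reporter activity by less than 1 unit over the no-insert strain in these conditions.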